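One measured position can belong to several substances, and the expected one usually gets the credit.

In anion-exchange analysis, arginine leaves the column almost immediately. Unwashed glass vials contribute a peak at nearly the same time, probably from material shed by their surface. It is counted as arginine, so dilute samples read high.

Likewise, the cell-death protein gasdermin D can yield two fragments of almost equal size in infected immune cells. Only one matches the pore-forming piece, but antibodies detect both, so measuring them together overstates activation.

Exercise.

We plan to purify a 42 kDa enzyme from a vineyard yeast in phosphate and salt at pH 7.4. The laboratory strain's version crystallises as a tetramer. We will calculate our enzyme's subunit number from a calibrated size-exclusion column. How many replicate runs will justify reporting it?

Solution. Here too, position alone supplies identity, and repetition reproduces any coincidence. Elution volume corresponds to the arginine peak, and a compact larger assembly to the unnoticed contributor. We could undercount subunits very precisely. Bacterial hexamers can elute like their crystallographic tetramers, which is reason to check this yeast enzyme.

Before allocating replicates, compare the two strains' sequences, because a single cysteine can change assembly. Run SDS-PAGE with and without reductant. Measure individual masses by native mass spectrometry in volatile buffer, at several concentrations between 0.2 and 40 µM, looking for 168 versus 252 kDa. If disulfide-linked dimers appear, repeat with DTT. Then replicate those mass measurements.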